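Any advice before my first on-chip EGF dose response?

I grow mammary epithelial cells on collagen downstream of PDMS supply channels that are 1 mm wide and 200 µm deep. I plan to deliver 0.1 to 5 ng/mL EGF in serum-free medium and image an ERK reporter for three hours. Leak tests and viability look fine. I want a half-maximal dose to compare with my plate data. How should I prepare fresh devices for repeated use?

**Best answer:** Treat the supply channels with 0.5 wt% Lipidure-CM5206 in one part absolute ethanol to nine parts chloroform by volume. This MPC copolymer reduces protein loss to the walls, which could otherwise make your cells seem less sensitive to EGF.

You may be tempted to skip chloroform because it swells PDMS. Unfortunately, walls coated from ethanol alone can collect about as much protein as untreated walls within hours. The likely reason is that the polymer needs that swelling to become entangled in the surface.

Plasma bond the devices first. In a fume hood, weigh out polymer equal to solvent mass × 0.005/0.995. That means about 28.5 mg for 0.4 mL ethanol and 3.6 mL chloroform. Handle it with glass and PTFE, as polystyrene and acrylic will be damaged.

Run the solution in and out, avoiding the cell attachment area. Choose the timing on an extra device, starting short and looking for deformation or lifted bonds. Next, remove the chloroform, which is toxic to cells. You could vent overnight and then apply vacuum, but that schedule isn't validated, so continue until weight loss ends and the dimensions are restored. Sterilise, and wash with buffer before introducing medium.

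To see whether it worked, set up a bare channel and one coated from each solvent. Pump medium with 0.2 mg/mL FITC-BSA through them at 5 µL/min for three hours, rinse with water, and image confocally without changing settings. Subtract background from every wall signal, then divide each coated value by the bare value. Only the chloroform version should be noticeably dim.

Expect protection to last through several ethanol and heat cycles, but retest after yours. The evidence is slim and doesn't establish a reduction for EGF. Assay its outlet recovery at your actual doses, especially since collagen can still capture growth factors.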